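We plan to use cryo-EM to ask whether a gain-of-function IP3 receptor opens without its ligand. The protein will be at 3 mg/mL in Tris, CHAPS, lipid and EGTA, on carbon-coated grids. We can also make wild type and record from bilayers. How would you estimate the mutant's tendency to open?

Your channel will sit in a vast excess of something chosen purely for handling, and sheer numbers can make a poor ligand influential. The reducing agent TCEP, for instance, can stop a succinate transporter, probably by occupying its substrate site.

For you, the suspect is CHAPS. A sensitized mutant of the related ryanodine receptor can be mostly open in CHAPS and lipid, probably owing to detergent, although it is shut in resting bilayers and matched wild type stays closed. You might similarly overstate spontaneous opening, but neither the effect nor its direction is established for your channel.

Compare mutant and wild type in bilayers at rest and with barely activating IP3 and calcium, using the stimulated recordings to predict the ranking on grids. Freeze and process both identically, and repeat in an unrelated detergent to look for bias. Report open fractions only relative to matched wild type, never as physiological open probabilities.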